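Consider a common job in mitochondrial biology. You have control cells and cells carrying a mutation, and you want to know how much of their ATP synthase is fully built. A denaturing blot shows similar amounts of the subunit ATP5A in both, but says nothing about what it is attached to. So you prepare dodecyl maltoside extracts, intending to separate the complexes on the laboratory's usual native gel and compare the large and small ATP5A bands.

A quick blue-native result could make assembly look worse than it is. Coomassie G-250 can split F1 from Fo, and the released F1 looks like something the cell never finished. Would trying another detergent settle the matter? It would not, because every lane would still meet the dye.

Make high-resolution clear-native PAGE your primary method. Keep Coomassie out of everything, load with glycerol and Ponceau S, and put 0.05% sodium deoxycholate and 0.02% dodecyl maltoside in the cathode buffer. Their mixed micelles supply the charge. Match detergent-to-protein ratios, run a 3–12% gel at 4°C, and retain the front.

Now blot for ATP5A. Divide the holoenzyme signal, near 610 kDa, by the whole lane's signal, including F1 near 390 kDa. That is your semi-quantitative assembled fraction. Healthy controls should show little free F1.

The evidence for dye damage is qualitative. Splitting is partial, affects only some samples and has no established correction factor. To check your material, run one extract both ways, and suspect any F1 that appears only with Coomassie.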